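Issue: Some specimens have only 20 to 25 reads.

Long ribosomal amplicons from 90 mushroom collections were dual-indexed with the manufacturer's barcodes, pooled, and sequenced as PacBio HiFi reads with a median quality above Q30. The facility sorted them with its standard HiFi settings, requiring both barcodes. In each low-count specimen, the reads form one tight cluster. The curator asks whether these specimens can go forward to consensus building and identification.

Resolution: Build the consensuses and identify them as usual.

Low counts are a concern with noisy Nanopore reads, where 30 is a working minimum and relaxing tag matching to gain depth can mix specimens and corrupt their sequences. These reads are above Q30, meaning about one error per thousand bases or fewer. Their barcodes are read reliably, and twenty agreeing reads are ample for this purpose. Keep the facility's assignments, trim the primers, call each consensus, and search it against your reference database. Resequencing is unnecessary.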